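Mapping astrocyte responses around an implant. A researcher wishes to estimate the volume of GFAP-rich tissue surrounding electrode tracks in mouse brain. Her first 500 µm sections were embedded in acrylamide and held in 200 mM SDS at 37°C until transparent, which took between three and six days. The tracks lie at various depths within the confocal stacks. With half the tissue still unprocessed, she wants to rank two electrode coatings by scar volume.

Most people would normalize each plane and measure the volume above a threshold. However, rescaling cannot restore absent labeling, and a deeply buried scar may appear small. Under these conditions, staining is best after one to two days of SDS and loses depth by the third, probably through epitope damage. The coating ranking could therefore reflect clearing time and track position.

The remedy is to calibrate first. Matched sections from three animals, taken away from the tracks, are cleared for one, two or three days, stained for 18–24 hours and imaged throughout at constant settings. Each plane is segmented, and its signal is calculated as follows.

Corrected signal = mean intensity within the mask − mean intensity outside it.

The preferred duration keeps this signal above half its maximum furthest into the tissue without sacrificing brightness, since epitope loss can masquerade as improved penetration. Stained area is unsuitable for this calibration because GFAP is unevenly distributed.

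Both coating groups then receive that duration, with central labeling verified before volumes are measured. Reports from different laboratories conflict, making this local check necessary.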